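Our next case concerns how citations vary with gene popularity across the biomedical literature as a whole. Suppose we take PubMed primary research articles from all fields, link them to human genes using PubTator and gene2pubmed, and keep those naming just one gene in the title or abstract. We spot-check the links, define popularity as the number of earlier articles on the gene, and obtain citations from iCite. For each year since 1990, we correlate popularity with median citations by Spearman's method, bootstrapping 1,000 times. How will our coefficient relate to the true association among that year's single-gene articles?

Following an article through your pipeline, the first place it can go astray is gene linking. It may be missed, or attached to the wrong gene through an ambiguous symbol, which also alters that gene's popularity count. To change your answer, such errors would need to be common and related to citations. Your spot-checks guard against gross failure, and popularity spans orders of magnitude, so modest miscounts will barely move the ranks. The single-gene filter then leaves many papers behind, but those are outside the population you are asking about. At the iCite step, comparing within a year gives articles similar time to collect citations, although the latest years will be less settled.

Next, the articles are pooled across fields. Cancer research, for example, has both its favourite genes and its own citation habits, so the pooled correlation could weaken or even reverse within fields. That would matter if you claimed that choosing a particular gene causes more citations. You are asking about the literature as a whole, however, and differences between fields are a real part of that association.

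Finally, taking medians leaves behind the scatter among papers on the same gene, along with the influence of rare blockbusters. Assuming one median per gene, each gene also counts equally. Your coefficient therefore describes typical citations across genes, and need not equal a paper-by-paper coefficient, which would often be weaker. A reversal would require the heavily studied genes to follow a substantially different trend from the rest, which nothing here suggests.

You should expect a sound estimate of that year's pooled association between gene popularity and median citations, perhaps slightly weakened by linking errors. Because you have nearly a census, the bootstrap mainly shows its stability to resampling. Report it as a descriptive, literature-wide relationship in median citations, for which no field adjustment is needed.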